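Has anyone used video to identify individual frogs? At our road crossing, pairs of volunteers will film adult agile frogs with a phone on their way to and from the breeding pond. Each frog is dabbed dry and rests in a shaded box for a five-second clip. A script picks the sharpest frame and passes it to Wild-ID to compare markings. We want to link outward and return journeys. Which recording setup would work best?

Film the frog underwater with its legs held back. Every frame of your present clips will share the same weaknesses: the resting legs hide pattern, and the uneven skin makes shadows, shade notwithstanding, that a matcher can confuse with pigment. Water removes most of that shading along with the glare. Filming a swimming frog is less reliable, because your script will pick a different leg position each time.

Rinse off the road grit and use a plain box holding just enough clean, amphibian-safe water to cover the animal. One volunteer briefly submerges it, back upwards, and gently brings the ankles rearwards, without twisting, straightening fully or hiding the lower legs. The other films from directly overhead once the surface settles, with the phone light off and direct light blocked. Keep the entire body and legs in the chosen frame, always pointing the same way.

Performance with outdoor phone video is uncertain. Refilm some known frogs, search your whole collection for them, and inspect at least ten candidates until you know where true matches usually fall.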